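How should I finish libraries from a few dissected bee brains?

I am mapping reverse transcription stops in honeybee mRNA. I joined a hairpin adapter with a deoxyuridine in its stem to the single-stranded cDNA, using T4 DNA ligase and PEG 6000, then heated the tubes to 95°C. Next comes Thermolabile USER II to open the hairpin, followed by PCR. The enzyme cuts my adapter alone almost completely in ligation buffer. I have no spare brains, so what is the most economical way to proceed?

**Best answer:** Column-purify the ligation before adding USER II. In the heated mixture, expect only about a tenth of ligated molecules to open, however well free adapter cuts, and closed hairpins amplify poorly. Cleanup costs roughly a tenth of your material, possibly more at trace amounts, but lets most of the remainder open.

Use a silica column that retains short single strands and elute in 16 µL water. Add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL), incubate for 15 minutes at 37°C, and purify again before PCR.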